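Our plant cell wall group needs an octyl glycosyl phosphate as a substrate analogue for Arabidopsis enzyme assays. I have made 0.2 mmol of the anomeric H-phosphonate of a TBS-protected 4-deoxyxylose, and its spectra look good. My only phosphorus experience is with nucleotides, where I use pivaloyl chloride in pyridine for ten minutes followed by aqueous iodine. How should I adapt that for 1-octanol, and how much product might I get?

The essential change is to replace pyridine with 2,6-lutidine, both for coupling and in the iodine solution. A silylated deoxy sugar readily loses an activated phosphorus group from C-1, so pyridine can turn much of it into an N-glycosyl pyridinium salt. Lutidine's methyl groups obstruct that attack.

1. Co-evaporate your salt with toluene and leave it under vacuum overnight.
2. Stir it with 0.9 mmol of octanol in 3 mL of dry lutidine for ten minutes.
3. Add 0.9 mmol of pivaloyl chloride dropwise at room temperature. Allow about 22 hours, and let ³¹P NMR of aliquots decide the endpoint.
4. Cool to 0 °C and stir for an hour with 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water.
5. Quench with thiosulfate in triethylammonium bicarbonate buffer and extract with chloroform.
6. Elute from silica with 0–10% methanol in chloroform containing 1% triethylamine, then wash with the buffer.

Budget for about 40%, or 0.08 mmol. That estimate is borrowed from a protected azidoarabinose, so try a small portion first. Look for a phosphorus signal near −2 ppm in CDCl₃ and a 6–7.5 Hz coupling between H-1 and phosphorus.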